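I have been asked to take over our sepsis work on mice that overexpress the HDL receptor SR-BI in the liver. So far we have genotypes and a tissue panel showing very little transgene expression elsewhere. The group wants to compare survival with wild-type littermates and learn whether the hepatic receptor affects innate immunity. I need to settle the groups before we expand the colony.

Two groups won't be enough. Mouse adrenals get their stored cholesterol from HDL, so this liver could leave them almost empty at rest and blunt corticosterone during sepsis, however little transgene they express. The resulting deaths would look like an immune defect. The evidence is limited, so I'll check adrenal Oil Red O staining and septic corticosterone in both genotypes. Then I'll split each genotype, wild-type included, between vehicle and glucocorticoid plus mineralocorticoid. Rescue must mean outliving vehicle-treated mice of the same genotype, since steroids can also erase a gap by harming controls.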